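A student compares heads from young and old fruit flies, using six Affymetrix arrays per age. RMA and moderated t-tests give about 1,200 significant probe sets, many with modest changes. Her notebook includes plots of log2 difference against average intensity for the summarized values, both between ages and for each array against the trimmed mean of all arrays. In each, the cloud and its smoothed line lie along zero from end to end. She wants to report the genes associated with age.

Question 1. How do long lists of modest changes come about?

They can reflect real biology measured precisely. They can also come largely from intensity-dependent skew left after RMA, especially when increases and decreases are unbalanced. Unchanged genes then drift from zero at certain intensities, and those with low variance become significant. That situation calls for subtracting per-array lowess curves fitted to one iteratively chosen set of genes whose ranks are stable across all arrays.

Question 2. Which detail tells you whether that has happened here?

The notebook's plots settle it. They are M-versus-A plots of the very values she tested, so skew would appear as a tilt, arch or S. The level group plot shows no such bias between ages, and the level individual plots show none inflating variance among replicates.

Question 3. What should she do next?

She should keep her RMA values and report the existing list, with fold changes and FDR-adjusted p-values. Further curve fitting would subtract almost nothing. She can move on to annotating the genes and choosing candidates for follow-up in the usual way.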